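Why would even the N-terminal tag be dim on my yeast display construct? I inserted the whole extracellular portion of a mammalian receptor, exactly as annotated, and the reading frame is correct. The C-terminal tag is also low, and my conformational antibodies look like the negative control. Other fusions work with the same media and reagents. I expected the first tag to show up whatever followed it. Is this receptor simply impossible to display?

Check where your insert starts and stops before giving up. The first tag only stains if the fusion reaches the surface, and an exposed hydrophobic segment anywhere may hold the whole molecule back. Annotated ectodomains sometimes include such a segment just before the transmembrane helix. It can produce exactly your pattern, and so can a native signal peptide accidentally cloned behind the vector's own.

Remove any native signal peptide. Then use a structure prediction to find hydrophobic residues trailing the fold, and clone matched versions with and without them. Exon junctions are useful places to try cutting, but leave structural cysteines and epitopes you need intact.

Across three separate inductions, measure both tags and two conformational antibodies, with voltages set on one of your working fusions. Calculate untrimmed geometric mean divided by trimmed geometric mean for each. Low values for both tags mean the segment hurts display, and even lower antibody values suggest it hurts folding.

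The support comes from one receptor, with retention inferred, so trust your own ratios. Suspect an unstable fold if binding remains weak after trimming.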